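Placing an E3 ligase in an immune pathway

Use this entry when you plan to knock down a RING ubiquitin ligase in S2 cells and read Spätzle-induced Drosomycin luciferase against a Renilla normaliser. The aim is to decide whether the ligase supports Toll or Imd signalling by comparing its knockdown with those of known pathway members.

1. Include MyD88 dsRNA, which should block induction, to establish Toll dependence.
2. Choose validated Imd dsRNA as the negative control. Relish can mislead, because silencing it lowers this readout in at least one S2 stock where silencing Imd does not.
3. Compare a working Relish dsRNA with GFP dsRNA in our cells, since labs report conflicting outcomes.
4. If ligase knockdown reduces a response that requires MyD88 but not Imd, pursue the ligase as a Toll regulator, even when Relish knockdown looks similar.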